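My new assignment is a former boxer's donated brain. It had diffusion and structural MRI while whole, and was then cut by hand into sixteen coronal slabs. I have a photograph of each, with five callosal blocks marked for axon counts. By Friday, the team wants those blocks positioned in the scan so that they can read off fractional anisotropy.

These blocks sit where one smooth surface is least trustworthy: the hemispheres may have slid fore and aft as the fissure changed width, separating their MRI depths. I'll fit each photograph once with a left 3D mask and once with a right. Both fits will end with sparse control points optimized jointly within and through the plane, with about 7 mm of depth freedom, since 3 mm can fall short. I'll join them using T = wT_left + (1 − w)T_right, grading w from one to zero across the callosum. This join has only visual backing, so I'll test it on held-out landmarks.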